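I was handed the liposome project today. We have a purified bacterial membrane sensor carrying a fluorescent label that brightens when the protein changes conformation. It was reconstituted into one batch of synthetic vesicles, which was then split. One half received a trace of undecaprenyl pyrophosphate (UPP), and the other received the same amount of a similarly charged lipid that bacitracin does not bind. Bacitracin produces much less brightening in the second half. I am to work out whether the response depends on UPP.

The usual reading is that less signal with less target means target dependence, and its weakness is that whatever removed the target may have done something else too. That matters when cells overproduce a target-consuming enzyme, which can halve reporter output nonspecifically despite normal growth. There I would want a strain that accumulates the target, and a shift in half-maximal dose that is absent for drugs with other targets.

But these tubes contain no cells, no consuming enzyme and no pathway to disturb. UPP was set with a pipette, and both halves share one protein preparation. The ordinary comparison answers the question.

I will subtract the blanks and calculate (F − F0)/F0 for each sample, where F0 and F are fluorescence before and after bacitracin. Then I will report the difference between lipid conditions with a confidence interval. A reliably larger response with UPP means that it depends on UPP in these vesicles.

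Findings on this kind of sensing vary between labs, so I will check that a fresh reconstitution behaves the same way.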